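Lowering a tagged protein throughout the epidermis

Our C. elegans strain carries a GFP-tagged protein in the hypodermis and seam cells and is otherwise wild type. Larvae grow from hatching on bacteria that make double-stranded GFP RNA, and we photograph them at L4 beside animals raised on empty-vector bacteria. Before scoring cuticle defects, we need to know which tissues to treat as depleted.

1. Check where the RNA originates. A hairpin transcribed in the hypodermis from dpy-7syn1 can leave the seam bright, but this RNA is eaten and distributed from the gut.
2. Expect knockdown in both tissues, as usual, because both respond to feeding RNAi.
3. Confirm the loss in each tissue at exposures set on the empty-vector animals, since labs report mixed results on how far silencing reaches.
4. Score the cuticle and report a systemic knockdown, because feeding cannot assign the defect to either tissue.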